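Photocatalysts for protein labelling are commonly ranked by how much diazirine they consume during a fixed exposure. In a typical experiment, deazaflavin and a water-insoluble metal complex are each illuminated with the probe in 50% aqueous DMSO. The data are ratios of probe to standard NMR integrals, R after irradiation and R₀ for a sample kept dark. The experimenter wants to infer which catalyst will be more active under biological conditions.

Measure deazaflavin in aqueous buffer, limiting DMSO to the roughly 2% supplied by stock solutions. The reason follows from what conversion records.

In a simple model, probe concentration P falls as dP/dt = −kCP, where C is intact catalyst and k describes its activity. Since R/R₀ = P/P₀, integration gives

fractional conversion = 1 − R/R₀ = 1 − exp(−k∫C dt).

If the catalyst decays with rate constant d, then ∫C dt = C₀(1 − exp(−dt))/d, which shrinks as d grows. A single endpoint therefore cannot separate low activity from short catalyst life.

Illuminated deazaflavin transforms DMSO into dimethyl sulfone, and this raises d. A solvent picked to dissolve its competitor consequently makes it appear less active. Replacing most of the DMSO with buffer relieves that penalty.

Accordingly, irradiate 10 µM deazaflavin with 100 µM probe in argon-sparged phosphate-buffered saline at 450 nm, sampling at 1, 2, 5 and 15 minutes. Retain 50% DMSO for the insoluble complex. The penalty is too poorly characterised to correct by calculation, so gauge it by running deazaflavin in both media.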